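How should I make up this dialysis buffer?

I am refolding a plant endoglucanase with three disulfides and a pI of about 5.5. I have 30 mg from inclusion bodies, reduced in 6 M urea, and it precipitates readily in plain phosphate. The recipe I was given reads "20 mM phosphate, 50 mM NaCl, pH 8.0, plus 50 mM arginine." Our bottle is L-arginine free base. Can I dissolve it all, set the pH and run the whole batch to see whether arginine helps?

You could wrongly conclude that arginine fails. The free base raises this buffer to roughly pH 10–10.5, and correcting that may remove part of the protection.

Set the phosphate and salt to pH 8.0 first, add 8.71 g/L arginine, and record the cold pH without correcting it. Titrate separate portions to 9 and 8 with HCl. Dialyse a small sample in each of the three baths, then choose whichever recovers most total activity at one assay pH.

Do compare, because the evidence is limited. Alkali can damage proteins, so use fresh urea and keep exposure cold and brief.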